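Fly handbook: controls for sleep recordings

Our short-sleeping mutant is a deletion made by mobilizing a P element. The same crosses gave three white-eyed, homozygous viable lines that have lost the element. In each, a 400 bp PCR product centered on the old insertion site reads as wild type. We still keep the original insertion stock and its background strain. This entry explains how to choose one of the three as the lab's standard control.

Those reads cover only 200 bp on each side. An excision line with no transposon remnant can carry an indel of a few bases 1–2 kb away, which could make your control a mutant.

1. Extract DNA from homozygotes, so that only the excision chromosome contributes.
2. Design overlapping amplicons reaching at least 2 kb each way, extended through the whole transcript and promoter. Treat this as a minimum, because nobody knows how far lesions can lie.
3. Sequence every product. This matters most, since a few missing bases leave a band looking normal.
4. Sequence the insertion stock, background strain and sibling lines too. The genome assembly cannot distinguish new damage from inherited polymorphisms.
5. Confirm any change unique to one line with a fresh PCR, to exclude polymerase error. Include non-coding changes, which can also affect function.
6. Choose a line whose flanks match the parent throughout. Label unchecked lines "element lost, insertion site intact, flanks unsequenced."

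Evidence for distant lesions is sparse and their frequency is unknown, so check each candidate directly.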